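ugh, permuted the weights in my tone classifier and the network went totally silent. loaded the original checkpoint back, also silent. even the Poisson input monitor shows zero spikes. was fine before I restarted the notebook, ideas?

My best bet is that the restart lost some setup, so the input is either getting zero rates or isn't being simulated. Classifier weights can't silence an independent Poisson source, so leave the checkpoint alone for now. Just before the run, print the maximum input rate, then check that simulation time advances and that the monitor points at the current input object.

If the rates are zero, tiny or NaN, look for a skipped or deleted cell that loaded the tones or set the gain. Check units too, because rate times timestep should be about 0.01 for 100 Hz at 0.1 ms. With a timed stimulus, restoring a checkpoint can also move the clock past the end of the tones, leaving you in trailing silence. In that case, offset the stimulus or load only the weights into a fresh network.

If the rates look right, suspect stale or missing objects. Running cells out of order can leave a monitor watching an old input group, or the new group outside the network. If this is Brian2, a bare run() misses objects tucked inside lists or dictionaries, so pass everything to an explicit Network. Also check that recording is enabled and that you aren't resetting the monitor before reading it.

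The quickest way to separate these is to restart, build everything in one cell without the checkpoint, and drive 100 inputs at a constant 50 Hz for one second. You should get about 5,000 spikes. Add back the real tones, then the checkpoint, and see which step kills them. If even the constant input is silent, try just the source and monitor in a plain script, and check that the notebook is using the same environment as before.

Copy the checkpoint and save your IPython history first, since %history -g can often recover a deleted setup cell. Once the original accuracy is back, redo the permutation on a copy, because that silent run told you nothing about the weights.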